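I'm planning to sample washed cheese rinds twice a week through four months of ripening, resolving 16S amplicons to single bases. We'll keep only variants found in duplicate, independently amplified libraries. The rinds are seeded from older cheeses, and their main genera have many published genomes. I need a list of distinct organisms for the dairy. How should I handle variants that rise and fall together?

Random PCR errors would be most people's first concern, but requiring both libraries should remove most of those. What remains is that you can see movement and want to know membership. A common environment can synchronize unrelated things, and parts of one unit can lose their fixed proportion when several versions of that unit coexist.

Rind species that depend on each other might collapse into one entry on your list. Your undefined inoculum could also bring strains with different mixes of the same gene copies, giving one species two entries. The evidence for such errors is slim and comes from the mouth, so for cheese this is a suspicion to test.

Let the correlations supply a shortlist, without taking steadiness as proof of one cell or drift as proof of two. Classify both members of each pair, preferably with a dairy reference, and search whole genomes of those taxa and their relatives. Combine tight pairs that match exactly at different loci in one genome, checking read ratio against copy ratio. List separately those that clearly belong to different taxa, however steady they look, and mark the remaining close pairs as either one organism or two.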